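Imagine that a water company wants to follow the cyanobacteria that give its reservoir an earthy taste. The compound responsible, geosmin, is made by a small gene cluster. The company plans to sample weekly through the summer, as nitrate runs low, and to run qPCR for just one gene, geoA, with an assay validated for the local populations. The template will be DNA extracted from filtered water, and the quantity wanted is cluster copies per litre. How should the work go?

Now, one gene, a cluster and dwindling nitrogen may remind you of Microcystis. Starve one strain of that organism of nitrogen, and RNA-seq readings across its microcystin cluster part company. Some go down, some go up and some show no detectable movement, all while product per cell falls. That is a good reason to distrust an unchecked marker of pathway expression.

But look at what goes into our tube. It is DNA, and we are counting copies. A cluster carries its geoA whether it is being transcribed furiously or not at all. Differences in RNA don't enter the count, so one validated marker is enough.

Here is the procedure. First, collect water from the same stations and depths each week, filter it, and record the volume. Second, extract the DNA, take a blank filter through the same process, and note the elution volume. Third, run the samples in replicate wells beside no-template controls and a dilution series of a standard with known copy number. Fourth, check for inhibition by diluting or spiking some extract, and make sure your samples lie within the range of the standards. Fifth, read copies per reaction from the standard curve.

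Finally, scale up. Multiply copies per reaction by any dilution factor, then by the elution volume divided by the template volume, and divide by the litres filtered. With one geoA per cluster, you now have cluster copies per litre.

Would assaying the adjacent genes help? You would be paying to count the same clusters again. So tell the company to go ahead with geoA alone, and to plot copies per litre week by week.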